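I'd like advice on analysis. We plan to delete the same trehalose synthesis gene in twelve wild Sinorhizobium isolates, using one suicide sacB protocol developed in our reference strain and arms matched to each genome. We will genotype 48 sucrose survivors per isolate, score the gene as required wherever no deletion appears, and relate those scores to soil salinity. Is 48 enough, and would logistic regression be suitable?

Your score treats failure to make something as a fact about its biological role. That works only if the tool performs in every background. Otherwise, differences in how easily the subjects can be manipulated turn up in the results as differences in the trait.

An isolate that needs this gene and an isolate that never integrates your donor would both yield no deletions. You would overcount the isolates that require it, and the regression could fit that error. In Agrobacterium, suicide exchange can succeed in one strain and produce no crossovers in another, for reasons still unknown. Raising the colony count or tightening counterselection does not help. The same may be true among your isolates, so require a positive junction PCR for each, and record those without one as untested.

For those, try a replicating donor, bearing in mind that its record is limited to one Agrobacterium strain. Check each host for pVS1 maintenance and workable spectinomycin and sucrose selection. The arms should enclose an FRT-flanked cassette of spectinomycin resistance and sfGFP, while the backbone carries sacB and a red chromoprotein. Culture eight transformants separately overnight without antibiotics, plate on minimal medium with spectinomycin and 10% sucrose, and choose green colonies with no red. Score the gene as dispensable once PCR from outside both arms confirms replacement, and excise the cassette with Flp. Leave any remaining failures out of the regression unless deletion succeeds with a second copy of the gene supplied.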